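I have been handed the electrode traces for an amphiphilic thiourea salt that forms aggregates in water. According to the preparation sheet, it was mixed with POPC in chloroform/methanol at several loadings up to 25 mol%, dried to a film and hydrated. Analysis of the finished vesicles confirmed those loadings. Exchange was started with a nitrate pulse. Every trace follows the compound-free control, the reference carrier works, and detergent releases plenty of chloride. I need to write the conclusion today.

The compound went in with the lipid, and it was still there in the finished vesicles. That settles how I read these traces.

I would hesitate if someone had injected it from plain water. Self-associating salts can look inactive that way despite transporting from DMSO, so I would repeat the run from a 5 mM DMSO stock. The evidence for that is narrow and inconsistent, and mostly aqueous stocks sometimes work, so I would also compare solvents on a single vesicle batch. Here, though, no aqueous stock was ever added, and there is no such delivery step to correct.

I can do the ordinary analysis. I will set the reading at the nitrate pulse to zero and the detergent reading to 100%, take efflux at 270 seconds, and subtract the compound-free control. The reference carrier shows that the assay responds, while the detergent step shows that chloride was available to move.

My conclusion will be that the salt gives no detectable chloride/nitrate exchange when preincorporated in POPC at up to 25 mol%.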